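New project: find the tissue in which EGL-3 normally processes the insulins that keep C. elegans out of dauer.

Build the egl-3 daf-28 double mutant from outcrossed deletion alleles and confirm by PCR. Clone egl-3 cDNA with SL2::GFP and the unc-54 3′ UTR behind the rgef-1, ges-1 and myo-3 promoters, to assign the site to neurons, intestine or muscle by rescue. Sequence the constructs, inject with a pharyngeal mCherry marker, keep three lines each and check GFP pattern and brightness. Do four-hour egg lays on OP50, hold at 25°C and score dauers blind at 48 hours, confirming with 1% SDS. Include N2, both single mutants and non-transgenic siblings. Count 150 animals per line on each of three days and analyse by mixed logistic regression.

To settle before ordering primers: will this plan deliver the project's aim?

Suppose one of our promoters rescues, and let's ask what we would have learned. Tissue-specific rescue locates a gene's normal action most cleanly when the product is useful only in the cells that ordinarily need it. EGL-3 is a convertase working inside the secretory pathway, and the insulins it processes leave the cell and act throughout the animal. The receiving tissues respond to mature insulin regardless of where it was made.

That matters because the worm has about forty insulin genes, expressed across neurons, intestine and other tissues. A multicopy array could put abundant EGL-3 into a tissue that normally has little, process precursors there and release enough active insulin to prevent dauer. Since dauer entry is a threshold decision, even a modest artificial supply could look like full rescue. Intestinal rescue could therefore be real and reproducible even if neurons normally do the job, though we can't count on it, since findings on convertase rescue from the intestine differ between labs and phenotypes. Rescue by neurons alone would be more suggestive, but would still show only that they are sufficient.

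Do our controls catch this? GFP confirms where the transgene is expressed, but says nothing about the native gene. Three lines and their non-transgenic siblings establish that the construct causes rescue, yet every line would share the same ambiguity.

The other worries are smaller. Both genes lie on chromosome V, but far enough apart to recover recombinants. SL2 leaves the enzyme untagged, the single mutants show whether the double gives us a useful phenotype, and SDS separates dauers from slow growers.

I am fairly confident that the plan risks identifying a tissue that can supply processed insulin without being the normal source. Before ordering primers, I would make one change: base the assignment on tissue-specific deletion of endogenous egl-3 in the daf-28 background, using a floxed allele and validated Cre drivers for the three tissues. A tissue where deletion raises dauer formation towards the double-mutant level, and where our planned construct rescues, would be the convincing answer.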